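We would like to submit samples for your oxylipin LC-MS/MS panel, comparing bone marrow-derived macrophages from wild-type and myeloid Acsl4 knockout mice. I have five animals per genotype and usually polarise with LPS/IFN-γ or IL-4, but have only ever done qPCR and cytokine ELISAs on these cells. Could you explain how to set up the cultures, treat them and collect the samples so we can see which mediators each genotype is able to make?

I'd polarise the cells and then give them a strong stimulus, because oxylipins are made on demand and polarisation alone reveals little beyond prostaglandins. Use sterile-filtered Staphylococcus aureus-conditioned medium, as the usual ionophore, A23187, can understate COX and LOX capacity in these cells. Results vary between labs, so compare both in a pilot.

Differentiate each mouse's marrow separately for seven days in 20 ng/mL M-CSF, with both genotypes sex-matched and side by side in one serum lot. Plate two million cells per well in six-well plates and treat for 48 hours without serum, using medium, LPS (100 ng/mL) plus IFN-γ (20 ng/mL), or IL-4 (20 ng/mL). Save this medium for accumulated prostaglandins.

Wash, add 1.5 mL of warm PBS with 1 mM calcium chloride, and treat for 3 hours at 37°C with 1% uninoculated broth, 1% conditioned medium (one batch throughout), or conditioned medium plus 10 µM arachidonic acid. The last condition matters because Acsl4 loss depletes phospholipid arachidonate, so rescue points to substrate shortage rather than missing enzymes. Zymosan for an hour is an alternative.

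Transfer the supernatant into 3 mL of ice-cold methanol containing deuterated standards, agreed with us beforehand. Store everything at −80°C and send on dry ice. Include cell-free stimulus blanks, especially with arachidonic acid, which oxidises readily, and keep parallel wells for viability and protein normalisation.

Send the wild-type pilot first, including 2.5 µM A23187 for 15 minutes, as lipoxygenase signals can be weak and resolvins may be undetectable. If leukotrienes are too low, pool wells or use resident peritoneal macrophages.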